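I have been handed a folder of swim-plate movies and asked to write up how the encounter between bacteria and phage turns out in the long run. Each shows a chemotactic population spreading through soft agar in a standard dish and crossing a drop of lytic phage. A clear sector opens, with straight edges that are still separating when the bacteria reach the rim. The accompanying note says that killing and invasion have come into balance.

The gap is still growing when the front runs out of agar, so I have no evidence of its final state. Nobody is eating the attractant inside that sector. The leftover supply should pull both flanks inward, possibly until they join around a narrow, traveling infection.

I need more room. I will passage leading-edge cells to a stable speed, start them in the corner of a 24-cm plate with phage about 2 cm ahead, add mineral oil, and film for about 48 hours. Differences between consecutive frames will isolate the front. I will write "steady" only if gap width plateaus and infection and front speeds agree.

A simple simulation could falsely reassure me, because either an exponential latent period or a merged nutrient and attractant field can preserve the wedge. Mine will need two separate fields and about 1/CV² sequential infection stages, where CV is the latent period's coefficient of variation.

Even then, my "long run" means days on uniform agar. It says nothing about the evolution of resistance.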